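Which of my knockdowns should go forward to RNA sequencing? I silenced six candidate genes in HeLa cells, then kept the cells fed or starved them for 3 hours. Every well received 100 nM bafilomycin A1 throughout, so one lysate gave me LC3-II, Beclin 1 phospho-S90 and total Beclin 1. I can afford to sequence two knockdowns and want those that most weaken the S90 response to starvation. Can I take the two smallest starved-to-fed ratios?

Repeat the comparison without bafilomycin before choosing. At 100 nM for 3 hours, it can induce S90 phosphorylation even in fed cells. N-acetylcysteine prevents this, implicating reactive oxygen species. Your denominators may therefore be inflated, and a knockdown that heightens the drug response could look defective in starvation signaling.

For each knockdown and your nontargeting control, calculate P = phospho-S90/total Beclin 1, then rank by drug-free P(starved)/P(fed). Keep paired treated wells for LC3-II flux. The drug effect's size is poorly established, so measure it as P(fed with drug)/P(fed).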